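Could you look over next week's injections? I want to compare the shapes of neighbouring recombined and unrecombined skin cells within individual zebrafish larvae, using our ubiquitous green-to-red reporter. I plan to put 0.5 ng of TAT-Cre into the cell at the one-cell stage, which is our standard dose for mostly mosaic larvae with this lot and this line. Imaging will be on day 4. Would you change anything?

Keep your dose. Half a nanogram is a problem when the whole larva must convert, because it supplies too little Cre, and for that purpose I would start at 1–2 ng. You need both cell types in one animal, and your lot and line already provide that at 0.5 ng. Going higher would cost you unrecombined neighbours.

Calibrate 2 nL drops at 0.25 µg/µL, include mock-injected siblings and check health on day 1. On day 4, image healthy larvae with red patches beside skin that remains green only.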